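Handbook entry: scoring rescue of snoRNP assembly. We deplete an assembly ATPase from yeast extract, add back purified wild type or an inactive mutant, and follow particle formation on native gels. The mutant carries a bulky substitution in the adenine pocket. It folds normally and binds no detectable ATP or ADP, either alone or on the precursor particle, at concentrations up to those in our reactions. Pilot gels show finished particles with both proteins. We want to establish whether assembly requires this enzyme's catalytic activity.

A hasty result would credit the mutant with particles made by leftover native enzyme, so the depletion control matters most here.

A different error arises when a supposedly inactive mutant splits one ATP and keeps the products. It looks dead in a phosphate-release assay but can still drive a step that needs one event per particle. That requires nucleotide binding, which our mutant lacks even on the precursor. The ordinary rescue comparison is therefore sufficient.

1. Blot the depleted extract beside a dilution series of untreated extract. This shows how much native enzyme could remain, which matters because a small amount may serve many particles.

2. Set up depleted extract with buffer, wild type or mutant, and include a mock-depleted sample. Buffer gives the background, while wild type shows that the defect comes from removing this protein.

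3. Add both proteins at about the native concentration, since a large excess could conceal a partial defect.

4. Take several time points, because a slow reaction can catch up with a fast one by the end of the incubation.

5. Calculate finished/(finished + precursor) for every lane. Using a fraction reduces the effect of uneven loading.

6. Subtract the buffer value from both add-back values, then divide the mutant's gain by the wild type's gain at a time before the plateau. This expresses rescue relative to the normal protein.

7. Repeat with independently prepared extracts, because depletion and assembly efficiency vary between batches.

If the mutant matches wild type and the buffer sample stays low, record that neither ATP binding nor hydrolysis by this enzyme is required for assembly under these conditions. Other ATPases in the extract may still be needed.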